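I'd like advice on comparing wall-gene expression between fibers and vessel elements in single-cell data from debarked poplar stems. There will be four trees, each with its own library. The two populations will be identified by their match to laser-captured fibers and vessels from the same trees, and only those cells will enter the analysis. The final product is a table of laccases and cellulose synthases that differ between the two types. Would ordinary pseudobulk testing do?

The usual workflow labels clusters and then tests between them, and its weakness is that the test inherits any labeling error. In poplar wood, that matters when WOX4, PXY and PIN1 are used to name an origin. The cluster may really be rays, turning a lineage around, and since labs report different outcomes, anyone rooting there should check it. Your two populations are identified from captured cells, however, and your table uses no early-cell label, ray label or root. Ordinary pseudobulk testing is right.

Sum the raw UMI counts for each cell type within each tree, giving eight profiles. Filter out weakly expressed genes, normalize for library size, and fit a model in edgeR or DESeq2 with tree and cell type as terms. This treats trees as the replicates and preserves the pairing.

Test all retained genes and control the false discovery rate at 5%. Then extract the laccases and cellulose synthases, and report each with its log fold change and adjusted P value.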